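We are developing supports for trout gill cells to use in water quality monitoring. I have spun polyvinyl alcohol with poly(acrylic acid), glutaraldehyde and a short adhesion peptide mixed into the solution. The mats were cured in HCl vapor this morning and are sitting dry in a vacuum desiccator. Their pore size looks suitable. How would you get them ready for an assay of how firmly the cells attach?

Put the dry mats directly into 1 M NaOH for 12 hours at room temperature, taking care with this corrosive solution. Only afterward should you wash with medium, repeating until the pH matches fresh medium and stays there. The base keeps the blended peptide in the fibers. Rinsing first lets it drain away, and the adhesion benefit goes with it.

The evidence covers just one formulation and may not extend to your cells. Confirm that your peptide tolerates alkali, then compare attachment after gentle shaking against peptide-free mats given the same soak.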